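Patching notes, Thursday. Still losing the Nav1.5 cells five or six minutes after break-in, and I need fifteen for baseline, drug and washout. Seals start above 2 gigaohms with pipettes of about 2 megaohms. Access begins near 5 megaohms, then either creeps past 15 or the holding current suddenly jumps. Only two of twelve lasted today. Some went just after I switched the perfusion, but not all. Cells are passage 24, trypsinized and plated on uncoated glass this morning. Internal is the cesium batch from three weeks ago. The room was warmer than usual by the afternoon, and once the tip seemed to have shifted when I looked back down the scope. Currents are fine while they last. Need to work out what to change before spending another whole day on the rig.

My best bet is pipette drift, since the tip seemed to move and drift can explain both the rising access and the sudden leak. The warming room could contribute. Before using any cells, I'll park a pipette just above a mark on a coverslip and photograph it over twenty minutes, ten with steady flow and ten with switching. If it moves more than a micron or two, I'll replace the holder's O-rings, tighten the cap and headstage mount, and secure the suction tubing and cable with some slack. The rig also gets an hour to warm up, away from drafts.

Perfusion is next. If the tip twitches or the bath level changes on switching, I'll clear bubbles, match reservoir heights, steady the outflow and run at about 1 mL/min. Solutions should reach room temperature beforehand so they don't outgas.

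Freshly trypsinized cells on bare glass probably make any movement worse. I'll plate sparsely on poly-D-lysine today and record after 24 to 48 hours. Passage 24 doesn't worry me with good seals and currents.

If the tip holds still and access climbs anyway, the membrane is probably resealing, especially if gentle suction restores it. I'll try pipettes nearer 1.5 megaohms and make sure the break-in is complete. The internal should be fine if stored frozen, but I'll filter a fresh aliquot and check that it's about 10 mOsm below the bath.

Next session starts with four cells on the full fifteen minute protocol, switching between identical bath solutions and logging access and holding current. If three last, I'll move on to drug. Otherwise I'll try lifting cells off the glass after break-in, which makes drift largely harmless and is easiest with freshly plated ones. The other fallback is a cesium fluoride internal, if mine isn't one already. It usually holds longer but can shift gating, so I'd hold at -120 mV and run time-matched vehicle controls.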